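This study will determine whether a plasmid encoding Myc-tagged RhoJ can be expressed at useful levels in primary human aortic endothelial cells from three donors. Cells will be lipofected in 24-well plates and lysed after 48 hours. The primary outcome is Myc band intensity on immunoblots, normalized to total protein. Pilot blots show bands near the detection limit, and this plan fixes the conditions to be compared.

Because innate DNA sensing probably restricts expression, we will inhibit TBK1/IKKε rather than escalate the plasmid dose. Wells will receive 2.5 µg DNA per million cells in complete medium, with 5 µM MRT67307 added immediately before lipofection. The inhibitor will be renewed at the four-hour rinse, since brief exposure is ineffective, and withdrawn at 24 hours, a day before lysis. Within each donor, we will divide the normalized signal by that of an inhibitor-free transfection, anticipating a ratio of about four to five. Blots cannot establish the fraction transfected, so positive cells will be counted separately.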